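Dear colleague,

Calling a marker specific means only that it was absent from the other cells somebody checked. Unchecked cells may share it.

Take retinal organoids lacking the tumour suppressor RB1. Their dividing cone precursors make proteins normally used to recognise ganglion and horizontal neurons. Those neurons then seem to multiply while their share actually falls, and it takes a cone marker to expose the impostors on a section.

Or take brown fat in cold-exposed mice, where the macrophage marker F4/80 also stains dendritic cells. These probably do most of the dividing, yet macrophages get the credit. Both mistakes assign one cell's behaviour to another that wears the same badge.

Now to your project.

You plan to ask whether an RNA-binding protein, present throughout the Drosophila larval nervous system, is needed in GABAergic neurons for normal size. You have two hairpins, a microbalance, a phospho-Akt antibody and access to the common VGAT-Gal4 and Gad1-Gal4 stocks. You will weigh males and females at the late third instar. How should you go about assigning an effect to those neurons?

Any driver will choose cells by a single badge, and knock down your gene in all its wearers. Should those include a few powerful growth regulators, they would be your cone precursors or dendritic cells, and you would overrate GABAergic neurons.

Such cells are known here. VGAT-Gal4 labels the insulin-producing cells (IPCs), seven per hemisphere, whereas Gad1-Gal4 does not. The two larval patterns differ and are only partly GABA-positive, so both could reduce size through different neurons.

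Begin by crossing each to a reporter and staining for GABA and Ilp2 when growth first diverges. Run an Ilp2-Gal4 knockdown alongside, whatever phospho-Akt shows, because normal insulin signalling doesn't clear the IPCs. Then compare VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, checking that your protein returns in the IPCs. If they account for the whole effect, size should recover. Attribute any remainder to driver-expressing cells until an intersectional experiment isolates the GABA-positive ones.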